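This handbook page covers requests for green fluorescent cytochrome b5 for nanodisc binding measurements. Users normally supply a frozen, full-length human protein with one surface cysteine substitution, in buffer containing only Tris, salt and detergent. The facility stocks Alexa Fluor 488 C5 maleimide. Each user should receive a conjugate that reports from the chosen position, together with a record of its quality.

1. Incubate a sample with 10 mM DTT for 30 minutes at room temperature. Stored variants can form disulfide dimers that TCEP fails to open.
2. Run it beside untreated material on a nonreducing gel. **Do not continue until it is essentially all monomer.** Alter dose or duration if necessary. Variants differ, and evidence on TCEP is limited, so any substitute reductant must pass this check.
3. Reduce the batch identically and desalt thoroughly into pH 7.4 buffer, because residual DTT destroys maleimide.
4. Immediately add five molar equivalents of dye for two hours at room temperature. Never extend overnight, since lysines then become labeled. A parallel cysteine-free control should take up almost none.
5. Remove unbound dye. Its bound concentration is heme-corrected A₄₉₃/(72,000 M⁻¹ cm⁻¹ × path length) and should roughly equal the protein concentration.
6. Map a tryptic digest by MS/MS, allowing +698.099 and +716.110 Da (hydrolyzed) on cysteine, lysine and the amino terminus. Release only conjugate labeled solely at cysteine, because misplaced dye can pass a binding test.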